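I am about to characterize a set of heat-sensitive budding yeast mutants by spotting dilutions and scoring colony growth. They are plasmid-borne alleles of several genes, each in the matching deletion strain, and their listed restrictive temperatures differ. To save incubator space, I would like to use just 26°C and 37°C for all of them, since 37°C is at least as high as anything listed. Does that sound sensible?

A hotter plate is not always a stricter one. In yeast deleted for BOI1 and BOI2, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. Use 35°C for any such alleles in your set. That behavior is not established for other genes, so let each strain's growth decide. Spot it beside its parent at its listed temperature and at 37°C, measure both temperatures, and score after two days. Move to the shared 37°C incubator only those mutants that you see fail there while their parents grow.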